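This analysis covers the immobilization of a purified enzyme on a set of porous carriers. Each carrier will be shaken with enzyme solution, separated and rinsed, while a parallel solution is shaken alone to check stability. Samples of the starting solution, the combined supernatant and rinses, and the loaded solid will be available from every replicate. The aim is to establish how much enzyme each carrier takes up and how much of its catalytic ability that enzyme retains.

Both endpoints will rest on protein measurements. A shaken carrier can inactivate unbound enzyme even when enzyme shaken alone is fully stable. Counting that loss as binding can roughly double yield and halve effectiveness, with the greatest distortion where little binds. This magnitude is known from very few systems, so each carrier will be checked.

1. We will determine total protein and activity before loading (P₀, A₀) and in the supernatant plus rinses (P₁, A₁). Buffer shaken with each carrier will serve as its protein blank.
2. We will inspect for precipitate, which would falsely count as uptake.
3. We will measure total activity on the rinsed solid, A_obs, under matching assay conditions.
4. Yield will be (P₀ − P₁)/P₀, and effectiveness will be A_obs/[(P₀ − P₁) × A₀/P₀].
5. If A₁/P₁ lies below A₀/P₀ by more than replicate error, we will report inactivation in solution.
6. The fraction (A₀ − A₁)/A₀ will appear only as an apparent yield.

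These rules will not be extended to crude extracts, where selective binding can legitimately separate protein and activity yields.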